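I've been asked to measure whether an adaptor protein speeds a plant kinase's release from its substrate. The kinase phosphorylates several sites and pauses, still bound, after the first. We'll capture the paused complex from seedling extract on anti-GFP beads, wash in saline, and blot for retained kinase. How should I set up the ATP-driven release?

I'm relying on a cellular state surviving extraction, yet the weakest associations tend to fail during such handling. Yeast stress granules come to mind: a protein visible in foci can be absent from the pellet while sturdier markers remain, probably having dissociated during lysis.

My sturdy part is the protein pair, and my fragile part could be ADP from that first phosphorylation. If the adaptor works by ejecting ADP, washing would do its job beforehand, and I'd wrongly call it inactive.

Bead-isolated aPKC–Par6–Lgl behaves as mostly nucleotide-free in this way. ATP alone rapidly dissociates it, and Mg-ADP must be restored to reveal its regulators' effect. For my kinase, that should help only if ADP departure is the slow, regulated step. I'll compare untreated beads with beads given 10 µM ADP and 10 mM MgCl2 for a trial 15 minutes, then follow release at 16 °C with 100 µM ATP. If I'm right, preloading should slow release, and the adaptor should speed it up again.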